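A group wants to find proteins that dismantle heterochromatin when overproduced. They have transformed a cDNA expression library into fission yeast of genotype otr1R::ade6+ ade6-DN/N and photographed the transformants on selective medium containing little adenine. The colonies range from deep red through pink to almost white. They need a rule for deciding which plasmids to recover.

The rule follows from how the color arises.

1. Cells short of Ade6 activity accumulate an intermediate that forms red pigment. A silenced reporter therefore gives red, and expression lightens it.

2. Removing heterochromatin need not remove all pigment. The resulting shade depends on the endogenous allele: clr4∆, which lacks H3K9 methylation, is nearly white with ade6-m210 but distinctly pink with ade6-DN/N.

3. No transformant can have less H3K9 methylation than none. In this strain, whiteness beyond clr4∆ must therefore reflect something else. Chaperone or transcription defects can produce it, for unknown reasons, as can silencing of ade5, which pigment formation requires.

4. It follows that taking the palest colonies can discard the desired clones. The target is the shade of clr4∆.

Plate the parent and clr4∆, both carrying the reporter, ade6-DN/N and empty vector, on the library medium. Recover plasmids from colonies matching clr4∆, then confirm by H3K9me2 ChIP that dg and tlh fall to background relative to act1.

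The color evidence is qualitative and mixed across laboratories, so use those controls to test step 2 on your medium.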